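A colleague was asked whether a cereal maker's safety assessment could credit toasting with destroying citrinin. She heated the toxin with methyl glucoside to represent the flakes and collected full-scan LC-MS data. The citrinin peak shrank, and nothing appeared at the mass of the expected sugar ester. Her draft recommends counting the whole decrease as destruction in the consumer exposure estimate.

The recommendation is premature. Methyl glucoside can deplete citrinin without leaving detectable conjugates, even though real starch binds it. She should heat citrinin with starch (140 °C, 60 minutes), digest with heat-stable α-amylase (95 °C, 30 minutes), and repeat the LC-MS alongside each ingredient treated alone. Very little intact ester shows up, so her targets should be protonated conjugates lacking both water and CO₂, at m/z 369.154 and 531.207. If these appear only in the mixture, the assessment must acknowledge a bound fraction whose structures are tentative and whose toxicity is untested.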